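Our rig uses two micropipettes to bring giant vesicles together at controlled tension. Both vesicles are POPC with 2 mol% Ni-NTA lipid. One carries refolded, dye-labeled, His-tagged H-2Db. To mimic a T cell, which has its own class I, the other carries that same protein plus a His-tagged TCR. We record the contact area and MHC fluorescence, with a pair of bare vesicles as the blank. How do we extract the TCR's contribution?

Make your reference a pair with H-2Db on both sides and no TCR. Class I of this kind can make opposing membranes adhere and can accumulate between them. Bare vesicles miss that contribution, so subtracting them would assign all of it to the receptor.

Use the same protein batch, and match tension, contact time and MHC density. Check density by free-membrane fluorescence, because the TCR also occupies Ni-NTA sites. A pair coated with CD58 will show what pressing together nonadhesive protein coats looks like.

For every pair, find R = I(contact) / [I(free A) + I(free B)] from background-corrected mean MHC signals. Pushing two membranes together gives 1 without any binding, and a lipid dye should remain close to that. Compare R and contact area with and without TCR across three or more preparations. Only an increase over the H-2Db pair supports a receptor contribution, and a weaker peptide should shrink it.

Evidence for this self-adhesion comes from a single laboratory, so let your own reference pairs establish its size under tension.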